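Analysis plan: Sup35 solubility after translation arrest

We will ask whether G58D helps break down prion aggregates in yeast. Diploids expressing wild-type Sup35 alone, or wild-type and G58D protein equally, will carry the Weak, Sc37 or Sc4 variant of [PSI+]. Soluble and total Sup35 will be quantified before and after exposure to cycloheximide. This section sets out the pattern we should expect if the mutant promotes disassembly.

Expected pattern. In Weak and Sc37, we expect soluble Sup35 to decline in wild-type cells and to hold up with G58D. The decline probably reflects aggregates capturing monomer faster than they release it. In Sc4, we expect no clear wild-type decline. These expectations apply to tetO2-driven expression in 74-D694 diploids, so we will measure each variant's baseline in our own strains.

Outcome. Each culture will yield R = soluble after / soluble before. Any loss of total Sup35 will prompt a check for degradation or sample loss.

Main comparison. Mutant R will be compared with wild-type R within the same variant. Testing against 1 could score a mutant that completely prevents the decline as inactive. For Sc4, the two comparisons should be similar.

Hsp104 dependence. Parallel cultures will receive cycloheximide plus guanidine hydrochloride, initially at 3 mM. We expect this to lower the mutant's R in Weak and Sc37.

Decision. We will report indirect evidence of enhanced disassembly wherever mutant R exceeds wild-type R and guanidine lowers it, whether or not soluble protein increases.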